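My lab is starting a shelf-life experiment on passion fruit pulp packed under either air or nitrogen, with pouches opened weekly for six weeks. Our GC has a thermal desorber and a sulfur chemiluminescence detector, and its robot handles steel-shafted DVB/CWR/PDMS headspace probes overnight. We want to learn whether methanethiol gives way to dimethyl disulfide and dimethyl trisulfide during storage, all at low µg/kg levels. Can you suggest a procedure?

Your probes could imitate the very change you are studying. Steel-cored samplers can lose methanethiol even with a carbon sorbent, and may overstate polysulfides. Oxidation on the shaft is suspected, though not demonstrated. A sulfur detector cannot restore what was lost before injection, so plan on a thin-film SPME device plus one glass-jacketed PDMS stir bar, even if that means loading by hand.

1. **Prepare the devices.** They need an hour at 230 °C under nitrogen initially, and three hours after each use.
2. **Fill the vials.** Each 20 mL vial takes 3 g of pulp and a sulfur-containing internal standard. Fix both devices at a set position above the pulp and seal.
3. **Extract.** Allow 150 minutes at 40 °C without stirring. Keeping it static is a precaution whose value is unmeasured.
4. **Desorb them jointly.** Use one tube with 50 mL/min splitless flow. After 1.5 minutes at 30 °C, heat at 100 °C/min to 240 °C and stay there for five minutes.
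5. **Inject.** Bring the Tenax TA trap from −10 °C to 240 °C, hold for five minutes, and send everything to a 60 m wax column. Treat these thermal settings as starting values.
6. **Validate before packing the pouches.** Support for the pair is limited and not every lab agrees, so check your film and detector. Fortify pulp with just methanethiol, around 10 µg/kg, and compare both samplers against unfortified controls. Extra disulfide or trisulfide signals conversion, which a combined standard would disguise. Explore extractions of 60 to 180 minutes, ending where gains cease or repeatability suffers.
7. **Quantify against standards in pulp.** Take 3σ/S as the detection limit and 10σ/S as the quantitation limit, where S is the slope and σ is the response standard deviation at the lowest level. If late samples fall beneath 5 µg/kg, prove that range with spikes before interpreting the decline.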